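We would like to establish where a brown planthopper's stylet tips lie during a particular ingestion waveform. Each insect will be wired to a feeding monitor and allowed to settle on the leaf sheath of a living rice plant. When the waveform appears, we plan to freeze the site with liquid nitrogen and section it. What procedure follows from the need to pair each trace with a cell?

A pairing exists only if the stylets stay in the tissue. If a fraction p of freezes retains them, and a fraction d of those survives dissection, N pairings take about N/(p × d) freezes. The pour should therefore be chosen to raise p.

Aiming at the insect risks losing its stylets. For tethered aphids on melon leaves, accounts favour pouring on the opposite face, and even that puts p at only around a third to a half. Neither the benefit nor that figure is established for planthoppers or thick, layered sheaths, so p needs checking here.

Secure the shoot and wire to one support that can turn the insect underneath. Alternate roughly ten far-side pours with ten direct ones, holding nitrogen preparation, volume, height and wire slack constant. After freeze-substitution, count sheaths with embedded stylets, including those whose insect is gone, and inspect tissue preservation. Only a large difference will show.

Budget from your own yield. Adopt direct pouring if it clearly wins, and otherwise hang the planthopper below and pour from above.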